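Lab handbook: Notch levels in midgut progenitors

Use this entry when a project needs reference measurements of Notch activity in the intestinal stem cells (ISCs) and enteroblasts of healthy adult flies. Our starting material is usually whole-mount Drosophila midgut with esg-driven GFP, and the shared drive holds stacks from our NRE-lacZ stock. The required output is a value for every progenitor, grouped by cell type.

These images arise when Notch drives lacZ transcription and stable β-galactosidase accumulates. NRE-lacZ, also called Su(H)GBE-lacZ, responds in enteroblasts but misses the low activity of ISCs, so the archived stacks cannot supply both measurements.

1. Cross in E(spl)mβ-lacZ. This choice matters most, because it generally reveals weak ISC expression beside much stronger enteroblast expression.
2. Prepare reporter-free flies to define staining background.
3. Test Notch dependence in reporter flies carrying esg-Gal4, temperature-sensitive Gal80 and Notch RNAi. Shift adults from 18°C to 29°C for up to a week, matching controls for temperature and reporter dosage.
4. Stain for Delta, β-galactosidase and DNA. Score small Delta-positive progenitors as ISCs and their Delta-negative, GFP-positive neighbours as enteroblasts, because lacZ marks both.
5. Measure unsaturated images within eroded three-dimensional masks to limit spillover.
6. Plot each cell's mean minus the median of matching reporter-free cells. Avoid cutoffs, which discard dim ISCs.
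7. Confirm that knockdown brings ISCs near background. It also removes bright enteroblasts, so check that isolated control ISCs carry signal.

Report intensities without inferring activity ratios, since the reporter evidence is only qualitative.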